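How often do I inherit an ingredient without questioning it? Today I read that getting DNA into wall-free Ilyonectria fungi can hinge on the sugar that keeps them from bursting. Mannitol works where the customary sorbitol barely does, and the reason is unknown.

Then I read about a dye that drives hydrogen production only when aggregated. Its concentrated electron donor, ascorbate, can dissolve it, probably by replacing its partner ions. The mechanisms may differ, but neither bulk ingredient is a bystander.

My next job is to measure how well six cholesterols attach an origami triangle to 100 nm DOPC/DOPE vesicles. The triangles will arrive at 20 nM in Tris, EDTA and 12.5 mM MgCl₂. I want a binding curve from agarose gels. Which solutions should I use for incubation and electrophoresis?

My counterpart to the sugar and ascorbate is magnesium. Those examples cannot give me the direction, but magnesium is known to be able to bridge DNA and lipid headgroups, which would inflate my curve. Not every laboratory sees this, so I'll test anchor-free triangles with and without it.

I can't just top up with NaCl, which would drift away in wells full of magnesium buffer. I'll wash the triangles five times on a 100 kDa filter into 50 mM HEPES, 500 mM NaCl, pH 7.6, and image them to confirm folding. Vesicles get the same buffer. Both gel and tank get magnesium-free 0.5× TAE, cooled in ice water.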